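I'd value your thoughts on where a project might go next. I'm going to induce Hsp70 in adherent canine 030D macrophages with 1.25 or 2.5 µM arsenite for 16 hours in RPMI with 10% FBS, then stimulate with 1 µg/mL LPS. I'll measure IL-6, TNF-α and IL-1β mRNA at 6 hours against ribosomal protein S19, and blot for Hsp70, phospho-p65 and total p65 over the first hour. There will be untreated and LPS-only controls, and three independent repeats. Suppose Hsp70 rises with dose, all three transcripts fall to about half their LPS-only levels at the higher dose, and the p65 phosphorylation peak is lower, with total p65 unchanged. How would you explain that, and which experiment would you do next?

A lower p65 phosphorylation peak with unchanged total p65 points to weaker signalling into NF-κB, which would account for all three transcripts falling together. Could the cells simply be poisoned? Low micromolar arsenite overnight in serum is generally a mild stress. Cell loss alone wouldn't halve transcripts normalised to S19 or lower the phosphorylated fraction of p65, and cells accumulating Hsp70 are still making protein, so general toxicity is a poor fit.

Hsp70 can restrain signalling at or above the IκB kinase complex, making it a reasonable mediator. So far, though, it would only be correlated with the effect, since arsenite also activates Nrf2 and can act on that kinase complex itself.

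My working explanation would be that the stress response dampens LPS-driven NF-κB activation, plausibly through Hsp70. Next I'd knock out or knock down inducible Hsp70, confirm that by blot, and repeat the experiment alongside non-targeting controls, comparing each line with its own LPS-only response. If arsenite no longer suppresses p65 phosphorylation and the cytokines, Hsp70 is required.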